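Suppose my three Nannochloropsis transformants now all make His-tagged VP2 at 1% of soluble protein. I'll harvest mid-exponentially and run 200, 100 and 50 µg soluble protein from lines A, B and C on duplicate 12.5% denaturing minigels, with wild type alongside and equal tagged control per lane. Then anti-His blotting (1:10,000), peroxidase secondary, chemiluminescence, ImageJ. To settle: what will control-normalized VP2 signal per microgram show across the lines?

Let's follow the VP2 from cell to number. Some may stay in unbroken cells or the pellet, but our 1% already refers to soluble protein, so those losses are behind us. We load 2 µg of VP2 from A, 1 µg from B and 0.5 µg from C. To get equal signal per microgram, every later step must preserve that 4:2:1 ratio.

First we enter the gel. A minigel lane comfortably resolves roughly 20–50 µg of lysate, so B is overloaded and A heavily so, and some VP2 will smear outside our ImageJ box. During transfer, it competes with comigrating algal proteins for membrane sites. The heavier lanes are likely to leave a larger fraction in the gel or lose it through the membrane.

Next we turn bound VP2 into light. Chemiluminescent blots are typically proportional up to roughly tens of nanograms per band, and we have 500–2,000 ng. Crowded tags cannot all bind antibody, dense peroxidase exhausts its local substrate, and the detector may clip. Diluting the antibody to 1:10,000 doesn't ensure proportionality, and a shorter exposure fixes only the clipping.

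Can the tagged control rescue us? It is the same amount in every lane, so it corrects shared differences in transfer or exposure, but it cannot correct saturation of the VP2 band. We end up dividing fairly similar signals by 200, 100 and 50.

So we should expect apparent VP2 per microgram to rank C above B above A, despite identical expression. Complete saturation would give about 1:2:4 for A:B:C, and partial saturation a smaller spread. To compare the lines properly, we should run a dilution series, then load equal protein within the linear range, probably around 1–5 µg, alongside a tagged standard curve in wild-type extract.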